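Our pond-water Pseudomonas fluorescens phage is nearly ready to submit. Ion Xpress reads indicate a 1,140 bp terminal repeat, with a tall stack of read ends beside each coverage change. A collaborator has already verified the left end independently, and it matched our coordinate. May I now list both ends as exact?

Please verify the right end too. Terminal DNA missing from a library shifts the stack and coverage change together, sometimes by about 75 bp at just one end. That figure is tentative and is no upper limit.

Sanger-sequence virion DNA with an outward primer inside the repeat, 150–250 bp from your right coordinate, reading well past it. The terminus is the base before the extra A where the signal roughly halves. Meanwhile, mark that end approximate, mention the possible extension, and submit 1,140 bp as a likely minimum.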